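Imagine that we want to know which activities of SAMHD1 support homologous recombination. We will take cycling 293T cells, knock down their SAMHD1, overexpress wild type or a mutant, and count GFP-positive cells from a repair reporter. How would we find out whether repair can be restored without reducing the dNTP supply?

Choose D207N, the catalytic mutant, as your dead enzyme. It leaves dNTPs undepleted in these cells. You may be tempted by D137A, given reports that it is defective once purified. But here its pools land between vector and wild type, so rescue by D137A wouldn't show that depletion is unnecessary. Different labs get different answers with that mutant, so measure dATP and expression yourself at two days, with vector, wild type and both mutants side by side. For our repair question, we'll ask whether D207N rescues.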